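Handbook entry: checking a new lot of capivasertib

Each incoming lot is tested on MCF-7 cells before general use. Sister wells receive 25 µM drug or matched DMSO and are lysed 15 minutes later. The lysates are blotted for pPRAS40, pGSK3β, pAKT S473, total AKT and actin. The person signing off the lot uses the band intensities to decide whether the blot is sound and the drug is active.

1. Check the exposure time. Many hours with an ATP-competitive inhibitor can lower total AKT, but 15 minutes is too short for appreciable loss, so the usual checks apply.
2. Expect even actin and steady total AKT. Repeat an uneven blot, since sample handling or transfer is the likely cause.
3. Report pAKT/total AKT as usual, because the denominator is stable. A rise is typical with capivasertib.
4. Accept the lot if pPRAS40/actin and pGSK3β/actin fall beyond the variation among DMSO wells, because these substrates report AKT activity.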